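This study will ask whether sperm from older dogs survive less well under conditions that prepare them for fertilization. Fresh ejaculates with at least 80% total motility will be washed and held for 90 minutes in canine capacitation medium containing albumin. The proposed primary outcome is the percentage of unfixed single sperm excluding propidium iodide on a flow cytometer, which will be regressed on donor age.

Beforehand, we will assess viability, motility and clumping in one vigorous control. In highly motile stallion sperm in Hanks' solution with lactate, pyruvate and albumin, this readout falls around 20–30 percentage points short of motility. Should that extend to dogs, missed living cells could distort the age trend.

A clear shortfall will prompt us to try fixable viability staining, 2% paraformaldehyde fixation and dispersal with 1% Triton X and then Accumax, followed by another motility comparison. Frequent clumps alone will prompt a comparison of both methods. Otherwise, the proposed outcome will stand.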